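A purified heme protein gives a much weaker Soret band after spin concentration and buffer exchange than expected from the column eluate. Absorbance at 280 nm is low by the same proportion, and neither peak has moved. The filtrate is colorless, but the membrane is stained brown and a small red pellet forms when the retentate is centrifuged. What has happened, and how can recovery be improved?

You have lost protein through aggregation and adsorption to the membrane. Both peaks falling together argues against heme loss, and the colorless filtrate argues against leakage. Overconcentration at the membrane is the likeliest trigger, followed by an unsuitable buffer.

1. Spin at 4 °C in five-minute bursts, mixing gently between them, and stop at a lower concentration.
2. Keep 150 to 300 mM NaCl and 10% glycerol in the buffer, at least one pH unit from the pI.
3. Try regenerated cellulose if you used polyethersulfone, and rinse the membrane with buffer to recover loose protein.

To distinguish the triggers, exchange an aliquot on a desalting column. Clouding implicates the buffer, while good recovery implicates the concentrator. If losses persist, concentrate by step elution from a small ion exchange column.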